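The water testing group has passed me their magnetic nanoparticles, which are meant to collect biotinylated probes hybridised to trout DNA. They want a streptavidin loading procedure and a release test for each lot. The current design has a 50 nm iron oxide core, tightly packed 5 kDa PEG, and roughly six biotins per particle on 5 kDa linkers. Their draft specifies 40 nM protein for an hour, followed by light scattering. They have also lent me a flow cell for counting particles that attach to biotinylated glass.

I will recommend cutting the filler PEG to 3 kDa, retaining the 5 kDa linkers, and releasing lots on binding activity. In the present design, each biotin can disappear among chains of its own length. Association may then run at only 10²–10³ M⁻¹s⁻¹, so their incubation would fill roughly one site in seven at the optimistic end. A largely empty lot could still pass light scattering.

To set the procedure, I will drip redesigned particles into stirred streptavidin at 40, 400 and 4,000 nM, wait an hour and wash. Equal particle concentrations then go through the flow cell. I need initial attachment rates, minus a blocked control, under conditions where delivery to the glass is much faster than capture. Material on the concentration plateau becomes our standard.

For each lot, I will multiply its rate relative to that standard by six, the maximum loading, to estimate the mean protein count m. The empty share is then exp(−m). Linear scaling is an assumption, and the kinetics are borrowed from gold, so I will also check a longer incubation before fixing the specification.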